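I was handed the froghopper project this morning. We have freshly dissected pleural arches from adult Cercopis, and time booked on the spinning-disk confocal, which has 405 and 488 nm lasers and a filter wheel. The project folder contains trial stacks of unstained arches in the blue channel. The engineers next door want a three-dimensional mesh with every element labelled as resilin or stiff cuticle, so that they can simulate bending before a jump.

My labels are only as good as the contrast between the materials, and those trial stacks won't supply it. Chitinous cuticle emits blue under 405 nm light, while resilin is best excited near 320 nm. A spinning disk changes neither fact. If I labelled everything blue as resilin, I would be giving the engineers rubber where there should be stiff skeleton.

So the resilin needs its own signal. I'll remove the muscle, take wide-field ultraviolet reference pictures, and leave the arches overnight in Acridine Orange, at 0.01 mg/ml in PBS with 1% Triton X-100. Then I'll dehydrate one in ethanol and clear it in methyl salicylate to see that the dye survives before committing the rest.

I need filters close to 520–580 nm for the dye at 488 nm, and 410–465 nm for cuticle at 405 nm. An unstained arch will show how much cuticle background to exclude at 488 nm. I'll label dye-positive voxels first and give the leftover blue ones to cuticle. Since the dye isn't chemically specific, I'll compare the mesh with my ultraviolet pictures before sending it.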